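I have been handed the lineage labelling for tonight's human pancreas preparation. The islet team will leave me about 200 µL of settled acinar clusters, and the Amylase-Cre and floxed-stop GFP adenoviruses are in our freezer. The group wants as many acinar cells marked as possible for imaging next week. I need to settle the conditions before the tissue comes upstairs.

My instinct is to use the incubator, but Cre depends on the amylase promoter, which would be fading there throughout delivery. I need a long exposure with the cells still acinar, and cold allows both. I'll add each virus at 100 infectious units per cell, without serum, and leave the tube at 4°C until morning. Then I'll wash, restore 5% serum and allow five days at 37°C for GFP to appear. Since this rests on little evidence, I'll also transduce a small portion warm and compare the labelled fractions.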